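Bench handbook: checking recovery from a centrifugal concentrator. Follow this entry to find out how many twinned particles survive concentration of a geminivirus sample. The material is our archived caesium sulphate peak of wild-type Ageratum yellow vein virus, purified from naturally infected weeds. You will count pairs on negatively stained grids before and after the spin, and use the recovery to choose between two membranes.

Pair counts overstate geminates when coat protein is expressed in trans with a full-length replicon, because many pairs are then just two adjacent isometric shells. This stock comes from wild-type infection, which gives essentially all geminates, so ordinary counting is appropriate.

1. Dialyse the stock, because caesium salts interfere with staining.
2. Reserve a starting aliquot and spin equal portions on each membrane. Record the volumes, since recovery depends on volume as well as concentration.
3. Mix each sample with the same proportion of a latex bead standard, to provide a counting reference.
4. Prepare all negative-stain grids alike, so that their counts are comparable.
5. Count pairs and beads in randomly chosen fields, to avoid favouring crowded areas. Enter every pair as one geminate particle.
6. Multiply pairs per bead by sample volume, and divide the value after spinning by the value for the portion loaded. This gives the fraction recovered.
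7. Adopt the membrane with the higher recovery.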